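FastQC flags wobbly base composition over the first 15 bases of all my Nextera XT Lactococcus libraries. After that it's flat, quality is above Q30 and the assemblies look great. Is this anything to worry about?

No, that's normal for Nextera XT. The Tn5 transposase has a slight sequence preference where it inserts, so the first 15 or so bases of the reads aren't random, and FastQC flags this in practically every tagmented library.

Those bases are real genomic sequence, so leave them in, as cropping them only costs you data. Just do your usual Nextera adapter trimming and carry on with your assemblies. With Lactococcus at about 35 to 38% GC, the A and T lines should also run above G and C.

On future runs, the pattern worth a second look is composition drifting towards the far end of the reads, which usually means adapter read-through or poly-G tails. You can remove both with fastp.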